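Can a good fit give a wrong number?

A voltage-sensitive dye is calibrated against cell voltages calculated from assumed ion permeabilities. Overstate those for sodium and chloride, and the calculated range shrinks. The calibration stays smooth, but the dye seems too sensitive.

A stepped polymer film flattens faster when it slides on its support. Fix sliding at zero, and the model still matches the film's shape by making the liquid too runny. In both, a free parameter pays for a mistaken fixed one.

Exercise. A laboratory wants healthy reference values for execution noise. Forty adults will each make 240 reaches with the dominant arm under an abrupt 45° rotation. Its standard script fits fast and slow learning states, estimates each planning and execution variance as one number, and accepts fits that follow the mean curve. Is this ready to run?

Solution. Unchanging variance is imposed, like the permeabilities or the zero slip, and the noise estimates must compensate, like sensitivity or viscosity. The direction is particular to adaptation: execution noise comes out high and planning noise low. The reference values would be inflated despite passing inspection.

The script needs revising, because fast planning noise probably increases with the fast state, x_f. Give it variance s² + κ²x_f², and compare with both constant noise and error-dependent execution noise. Subtract noise-free trajectories, then plot residual lag-one autocovariance in 21-trial windows beside each model's simulations. This is more telling than AIC: after the rotation, growing planning noise lifts the trace, and growing execution noise depresses it.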